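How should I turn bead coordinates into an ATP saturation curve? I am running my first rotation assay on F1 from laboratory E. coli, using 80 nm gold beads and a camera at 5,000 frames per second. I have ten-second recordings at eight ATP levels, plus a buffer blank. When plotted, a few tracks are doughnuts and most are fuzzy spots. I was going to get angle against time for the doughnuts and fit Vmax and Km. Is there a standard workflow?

A curve built from doughnuts alone could give you a low Vmax with a normal Km and an excellent fit. Most of your real rotors may be among the fuzzy spots, and clear rings can be disproportionately slow. The shortfall might be around a fifth, though the evidence is limited and setups may differ. Adding fuzzy tracks to the angle analysis also reads low, because noise carries points across the center and turns get lost. Use spectra both to choose beads and to measure them.

1. Track everything, including the blank. Remove bead pairs, recognized by brightness or orbit radius, and tracks that hop between beads.

2. Compute the two-sided power spectrum of z = x + iy. Let F(f) be power in the motor's direction and R(f) power in reverse. Nonrotational noise feeds both equally on average.

3. Score each bead as sum(F − R)/sum(F + R). Sum from 10 Hz or 5% of the typical rotation rate, whichever is lower, up to half the frame rate.

4. For beads that pause, fit a robust piecewise trend to the angle trace and retain the longest stretch above one-third of maximum speed.

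5. Fit a Gaussian to that stretch's F − R. Its center is the speed in revolutions per second.

6. Initially require scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian holding at least 80% of the difference spectrum's area.

7. Plot score against apparent angular speed. The blank should be symmetric about zero, and ATP should add a one-sided tail. Tighten thresholds until almost no blank beads pass, and mirror them to estimate false positives.

8. Average accepted speeds at each concentration and fit v = Vmax[ATP]/(Km + [ATP]).

To test the estimator, compare angle and spectral speeds on clean beads, meaning those with at most 2% of points within one-third of the orbit radius. To test selection, compare their spectral speeds with those of the remaining rotors.

This assumes sustained, mainly one-way rotation well below your 2,500 Hz limit. Dwells and substeps still need clean angle traces.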